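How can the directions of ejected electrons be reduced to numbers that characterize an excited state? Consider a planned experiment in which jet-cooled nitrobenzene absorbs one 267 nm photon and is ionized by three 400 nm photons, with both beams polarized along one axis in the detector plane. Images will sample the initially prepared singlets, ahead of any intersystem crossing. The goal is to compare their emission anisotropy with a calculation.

Invert the background-subtracted image to recover the three-dimensional velocity distribution. This is possible because the shared polarization axis makes the electron cloud cylindrically symmetric, so its projection on the detector is an Abel transform.

Radius is proportional to speed, which gives E = kr², with k fixed by a known photoelectron line. In the dipole approximation, each photon can raise the angular order by two. For N photons and an initially isotropic, achiral sample, the distribution is therefore

I(E, θ) = A(E)[1 + β₂P₂(cos θ) + β₄P₄(cos θ) + …],

ending at order 2N. Here θ is measured from the polarization axis, the P terms are Legendre polynomials, and N is four.

This expression describes only population that the probe ionizes. That matters when absent signal is used to infer a fast later step, since multiphoton imaging misses a picosecond stage in nitrobenzene that transient absorption reveals. Here the images precede triplet formation and concern singlets that the probe detects, so no absorption measurement is needed. Fit through β₈ and compare the coefficients with the calculation.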